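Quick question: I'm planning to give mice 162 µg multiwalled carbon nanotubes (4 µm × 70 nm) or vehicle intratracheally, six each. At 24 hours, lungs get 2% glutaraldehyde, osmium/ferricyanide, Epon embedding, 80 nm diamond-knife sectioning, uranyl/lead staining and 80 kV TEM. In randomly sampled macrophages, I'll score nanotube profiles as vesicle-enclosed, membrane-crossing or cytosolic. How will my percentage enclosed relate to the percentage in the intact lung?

Ultrathin sectioning was developed for soft tissue that resin infiltrates, so that specimen and plastic cut as one solid and everything stays in place. Your nanotubes lack those properties. A 70 nm multiwalled tube is far stiffer and stronger than Epon, bonds weakly to it, and is almost as thick as the section. At 4 µm long, it can span up to fifty sections, so the knife will often push, pivot or pull it out instead of cutting it.

The movement needed to change a score is tiny. A phagosomal membrane is under 10 nm thick and may lie within tens of nanometres of the tube, whereas a dragged tube can plausibly move hundreds. Expect holes, scratches and torn membranes exactly where you need to judge enclosure. The error is mostly one-way, because an enclosed tube easily lands across its membrane or over cytosol, while a cytosolic tube seldom lands neatly inside a vesicle. Obliquely cut membranes can also be invisible, adding further false cytosolic scores.

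Vehicle lungs cannot reveal this, since they contain nothing to snag the knife. Discarding damaged profiles won't cure it either, because that selects for short, isolated or favourably oriented tubes.

Your percentage enclosed will most likely underestimate the intact-lung value, with membrane-crossing and cytosolic scores inflated by an amount these sections cannot establish. Score profiles beside tears as indeterminate, and don't interpret apparent crossings as vesicle escape. To estimate enclosure, follow whole tubes by FIB-SEM with strong en bloc membrane staining, milling below the knife-damaged surface.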